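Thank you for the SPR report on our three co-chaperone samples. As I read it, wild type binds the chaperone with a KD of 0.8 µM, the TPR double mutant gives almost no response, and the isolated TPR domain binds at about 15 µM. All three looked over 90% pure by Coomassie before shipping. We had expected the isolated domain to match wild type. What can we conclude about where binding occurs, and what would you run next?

Your results suggest that the TPR domain is the main binding site, but that it does not account for full affinity alone. It binds independently, but the double mutant does not prove it is required, since a damaged domain might misfold or obstruct a site elsewhere. Coomassie purity cannot rule this out.

The roughly 19-fold gap, about 1.7 kcal/mol, has three plausible explanations:

- Regions outside the TPR may add a second contact. Longer constructs would help locate it.
- The isolated domain may be partly unfolded, particularly if its boundaries remove a capping helix. Extending the construct should then restore affinity.
- Full-length protein may dimerise and gain avidity on immobilised chaperone. Lower surface density or reversed orientation should narrow the gap.

I would first run SEC-MALS and CD with a thermal melt on all three samples to check oligomeric state and folding. I would also treat 15 µM as approximate unless the titration approached saturation, which takes around 100 µM or more.

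If the chaperone is Hsp70 or Hsp90, the most informative next experiment is to measure both wild type and isolated TPR against its C-terminal peptide. Equal peptide affinities would point to an extra contact or avidity with the intact chaperone, whereas weaker binding by the isolated domain would implicate the construct. Fluorescence polarisation or ITC would do this without surface effects.

To test whether the TPR is required, delete just that domain and keep the adjoining linkers, which may contribute to binding. If this still binds, trust it over the double mutant. If it does not, check its folding before concluding that the TPR is essential.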